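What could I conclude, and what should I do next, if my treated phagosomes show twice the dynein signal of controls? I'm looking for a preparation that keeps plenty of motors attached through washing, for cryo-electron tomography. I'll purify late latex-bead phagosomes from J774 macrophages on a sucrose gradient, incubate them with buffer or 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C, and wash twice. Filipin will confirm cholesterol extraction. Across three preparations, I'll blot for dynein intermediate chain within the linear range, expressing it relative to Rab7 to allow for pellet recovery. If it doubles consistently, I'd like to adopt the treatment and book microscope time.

A doubled dynein-to-Rab7 ratio could mean twice as much dynein or half as much Rab7. Using Rab7 to correct for recovery assumes that a treated phagosome carries the same amount as a control one. But Rab7 is a peripheral protein held in the membrane by geranylgeranyl anchors, and 20 mM methyl-β-cyclodextrin is a substantial perturbation of that membrane. It could release Rab7 by altering the lipid environment or by accommodating those anchors, after which your washes would remove it. That is a risk rather than a certainty, but it falls directly on your denominator.

Rab7 does help recruit dynein, so one might expect them to leave together. However, Rab7 is not a single pool. Molecules engaged in motor complexes may stay while unengaged ones are lost, raising the ratio even as dynein per phagosome holds steady or falls. Cholesterol also tends to favor dynein clustering on late phagosomes, which makes improved retention after extraction somewhat surprising, though labs differ on whether extraction disperses dynein or releases Rab7. And with purified organelles and no added cytosol, there is little dynein available to recruit, so a real doubling would require controls to lose at least half of theirs during incubation and washing.

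Working in the linear range rules out saturation, and three preparations establish repeatability, but a systematic loss of Rab7 would repeat just as well. Filipin confirms that cholesterol was removed without showing which proteins stayed. For tomography you need motors per phagosome, and the latex beads give you a measure of recovery that cyclodextrin cannot extract.

Count the beads in an aliquot of each final washed sample, load equal bead numbers, and read dynein and Rab7 separately on the blots you already plan. If dynein per bead is consistently about doubled, you can conclude that more survives washing, adopt the treatment and book the microscope. If it is flat or lower while Rab7 falls, the gain came from normalization, and you should stay with untreated phagosomes. Hold the booking until you have that number.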